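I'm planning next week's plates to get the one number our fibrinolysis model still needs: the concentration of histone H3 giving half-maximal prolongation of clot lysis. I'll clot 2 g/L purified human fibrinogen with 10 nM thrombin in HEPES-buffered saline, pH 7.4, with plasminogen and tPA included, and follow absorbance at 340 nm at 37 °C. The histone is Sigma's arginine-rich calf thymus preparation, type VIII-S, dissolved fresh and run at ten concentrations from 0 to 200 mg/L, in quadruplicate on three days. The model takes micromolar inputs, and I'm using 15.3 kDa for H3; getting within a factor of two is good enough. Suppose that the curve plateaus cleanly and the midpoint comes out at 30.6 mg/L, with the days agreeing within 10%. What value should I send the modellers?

Dividing 30.6 mg/L by 15.3 kDa gives 2.0 µM. The arithmetic is simple, but calling the result an H3 concentration assumes that the material I weigh out acts like the same mass of H3.

The assay itself gives me little reason to worry. A clean plateau defines the midpoint, and 10% agreement between days is well inside my tolerance. Modifications shift the molecular mass only slightly, and ordinary amounts of water and counterions are unlikely to cost a factor of two alone. Binding to fibrinogen could lower free histone, but total added concentration is a usable input for the conditions I am measuring.

The identity of the powder is harder to dismiss. An arginine-rich calf thymus preparation is a fraction of tissue histones, and that description does not establish H3 purity. It may contain substantial H4, other histones and fragments. Three days of quadruplicates from the same bottle would agree just as well whatever its composition.

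Could that exceed my tolerance? If, purely for illustration, H3 were a quarter of the mass and supplied all the activity, its midpoint would be 0.5 µM. If the other histones were equally potent by mass, 2.0 µM would be about right. If they supplied most of the activity, the H3 value could be much higher. Other histones can affect fibrin and its lysis, so I cannot assume they are inert, and a gel-based purity correction would not settle the matter. The direct test is to compare the preparation with pure H3, which costs only another dilution series on plates I have yet to run.

I am sure of the conversion, but cannot yet say that it describes H3 within twofold. I will run recombinant H3 of known protein concentration alongside the Sigma material next week and send the modellers the recombinant midpoint. That will be about 2 µM if the curves agree, but until then my result is 30.6 mg/L of arginine-rich histone preparation, and I will not submit it as an H3 constant.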